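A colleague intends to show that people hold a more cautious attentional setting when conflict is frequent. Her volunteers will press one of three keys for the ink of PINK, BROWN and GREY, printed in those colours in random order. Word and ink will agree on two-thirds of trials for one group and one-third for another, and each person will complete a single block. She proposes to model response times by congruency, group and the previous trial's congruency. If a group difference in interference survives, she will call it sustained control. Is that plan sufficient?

She should fit the model with and without a predictor for whether each word demanded the same key at its last occurrence. In first blocks of three-colour keypress Stroop tasks, that adjustment removes the difference in interference, whereas her proposed covariate removes only about half. Not all labs get the same result, so her own data must decide.

Matching responses are faster. In her mostly congruent group, two-thirds of congruent trials will match, against one-sixth of incongruent trials. In the other group, both rates are one-third. This imbalance alone widens the first group's interference.

Before any exclusions, she should trace each word back within its participant's block, at any distance, coding +0.5 for the same required key and −0.5 otherwise. She should then discard first appearances and trials with errors on the current, preceding or traced trial. Both multilevel models must use the same rows. Next she should add previous-trial response repetition and split the predictor by lags of 1, 2, and 3 or more.

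If the congruency-by-group interaction ends up tightly estimated around zero, she should report that word history can account for it and drop the control claim.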